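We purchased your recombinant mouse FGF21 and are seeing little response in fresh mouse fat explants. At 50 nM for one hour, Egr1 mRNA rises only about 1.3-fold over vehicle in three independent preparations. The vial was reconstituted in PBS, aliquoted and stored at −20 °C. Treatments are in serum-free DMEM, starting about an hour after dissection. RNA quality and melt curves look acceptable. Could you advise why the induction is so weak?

The likeliest explanation is that freshly cut tissue already has high Egr1. Dissection and handling strongly induce this immediate early gene, so your vehicle baseline may be masking the response. A dose of 50 nM for one hour should normally be sufficient.

We suggest washing the explants and resting them overnight in medium with 0.5 to 1% fatty acid-free BSA, or for at least four hours. Add FGF21 or vehicle in a small volume without changing the medium, and harvest at 30 to 60 minutes. To check the explanation, compare tissue frozen immediately at dissection with vehicle samples from your current and rested protocols. Much higher Egr1 in your current controls would support it.

The second possibility is loss of protein through adsorption or storage, particularly if the PBS contained no carrier. Reconstitute a fresh vial according to its datasheet, include 0.1% BSA, and keep single-use aliquots in low-binding tubes at −80 °C.

Comparing old and fresh protein by phospho-ERK at 10 to 15 minutes, with EGF or FGF1 as a positive control, will help separate these causes. If only the positive control works, check Klb expression, since β-Klotho is required and is reduced in obese or inflamed fat. Differentiated 3T3-L1 adipocytes are a useful fallback. If those also fail to respond, please send us the lot number and your data.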